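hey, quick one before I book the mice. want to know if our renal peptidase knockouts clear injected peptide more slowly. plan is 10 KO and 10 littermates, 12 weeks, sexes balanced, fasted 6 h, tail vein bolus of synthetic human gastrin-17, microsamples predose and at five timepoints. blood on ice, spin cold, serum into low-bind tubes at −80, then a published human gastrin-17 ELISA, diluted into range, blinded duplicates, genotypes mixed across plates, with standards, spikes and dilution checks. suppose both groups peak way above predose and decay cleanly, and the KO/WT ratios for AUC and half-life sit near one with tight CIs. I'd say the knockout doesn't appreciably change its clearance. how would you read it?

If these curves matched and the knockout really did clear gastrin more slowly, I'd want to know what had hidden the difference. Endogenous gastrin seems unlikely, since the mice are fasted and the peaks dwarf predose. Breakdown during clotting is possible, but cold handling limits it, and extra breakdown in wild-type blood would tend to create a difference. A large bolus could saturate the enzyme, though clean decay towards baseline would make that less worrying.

That leaves the kit. Would a human ELISA register a real difference in these samples? If you were comparing the mice's own gastrin, I'd worry, because poor recognition of the mouse hormone could flatten a difference while human standards and spikes still passed. But you're injecting human gastrin-17, exactly what the kit is designed to measure. Each animal also supplies its own positive control: a signal that jumps far above predose and then falls shows that the assay follows the dose in mouse serum. Diluting into range guards against clipped peaks, and mixing genotypes across plates keeps plate effects out of the comparison.

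Is a null believable biologically? I think so. A small peptide can be removed by filtration and by other peptidases, and an enzyme in the tubular lumen would meet it only after it had left the blood. With tight intervals around one for both AUC and half-life, there's little room for a large effect hidden by scatter.

I'd book the mice and run it as planned. If the curves come out as you describe, I'd read them as you do: the knockout doesn't appreciably change clearance of injected human gastrin-17 at this dose.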